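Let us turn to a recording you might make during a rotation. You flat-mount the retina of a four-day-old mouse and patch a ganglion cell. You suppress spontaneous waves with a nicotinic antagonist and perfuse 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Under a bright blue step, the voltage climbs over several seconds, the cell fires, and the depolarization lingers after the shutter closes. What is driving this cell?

Before answering, ask whether rod or cone signals could be getting past the drugs. In a mature retina they sometimes can. Cones drive OFF bipolar cells partly through kainate receptors, and this dose of DNQX may leave some of those working. You would then see a modest dip for as long as the light stays on, perhaps with spikes at offset. Findings are not uniform across labs, so with adult tissue you would check whether 1 μM ACET, which blocks GluK1 receptors, removes the dip.

Now look at the animal's age. At four days, bipolar cells have not yet formed the working synapses that carry rod and cone signals to ganglion cells. Those light responses emerge during the second postnatal week. This retina has no functional OFF pathway to leak, and you need no additional blocker.

So take the usual reading, which is that melanopsin drives the response. Measure the depolarization against baseline, repeat at several intensities, and allow full recovery between steps. Staining and tracer coupling can then help tell you whether the signal starts in this cell or a coupled neighbor.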